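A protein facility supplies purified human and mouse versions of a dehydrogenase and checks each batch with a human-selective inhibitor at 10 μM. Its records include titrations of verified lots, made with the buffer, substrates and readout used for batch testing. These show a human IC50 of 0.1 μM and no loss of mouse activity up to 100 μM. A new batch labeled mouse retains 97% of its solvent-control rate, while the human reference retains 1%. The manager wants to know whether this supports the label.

Start with how the readings arise. If an inhibitor divides the enzyme between active and inactive states, the ratio of inactive to active is [I]/IC50 for a Hill slope of 1. The active share is therefore f = 1/(1 + [I]/IC50).

For mouse enzyme to keep at least 90% of its activity, its IC50 must be at least nine times the dose. For human enzyme to keep at most 10%, its IC50 must be at most one ninth of the dose.

The first condition can fail when a selectivity label is borrowed from cell work. For example, iFSP1 is human-specific in cells, yet inhibits purified mouse FSP1 with an IC50 near 13 μM, versus 0.33 μM for human. That calls for titration and testing near the geometric mean, about 2 μM.

Here, the curves already come from the batch assay itself. Human enzyme should give f = 1/101, or about 1%, and mouse enzyme is unaffected at ten times the test dose. Both conditions hold. Keep the 10 μM check and accept the result as supporting the mouse label.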